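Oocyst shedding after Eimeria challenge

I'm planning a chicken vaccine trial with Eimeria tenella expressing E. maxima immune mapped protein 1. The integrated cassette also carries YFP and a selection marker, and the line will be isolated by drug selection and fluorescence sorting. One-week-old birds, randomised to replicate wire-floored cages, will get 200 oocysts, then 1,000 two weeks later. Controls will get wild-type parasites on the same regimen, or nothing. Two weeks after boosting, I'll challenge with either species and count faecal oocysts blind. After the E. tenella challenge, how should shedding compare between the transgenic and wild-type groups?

Let's begin with what the birds become immune to. Both lines present essentially the whole E. tenella antigen repertoire, so protection against that species doesn't depend on the added E. maxima protein.

We should ask whether equal doses give equal exposure, since the insertion, YFP and selection marker could slow the parasite or reduce its yield. Each oocyst releases eight sporozoites, so we give up to 1,600 at priming and 8,000 at boosting. Successive rounds of schizogony then amplify these enormously, with a first infection yielding roughly millions to tens of millions of oocysts. If the transgenic line multiplied half as well, we would still have a substantial infection. Protection rises with exposure but levels off, and a weaker prime would let more of the boost develop, partly compensating. We would probably need a deficit of tenfold or more to open a large gap. That is unlikely in a line that has been propagated through birds during selection, although a modest cost is plausible.

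Now we put the clocks side by side. The cycle takes about a week, with shedding largely finished over the following several days. A delay of half a day or even a day fits comfortably within each two-week interval, and little vaccine shedding should remain when we count challenge output. Wire floors restrict reinfection, so small differences in yield won't compound through recycling. They also remove some natural boosting, which may leave protection incomplete in both groups.

We should therefore expect similarly low shedding in the transgenic and wild-type groups after E. tenella challenge, both far below the unvaccinated birds, plausibly by 90% or more. Small residual counts may differ severalfold without much difference in protection. Any specific benefit of the inserted antigen should appear after the E. maxima challenge.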